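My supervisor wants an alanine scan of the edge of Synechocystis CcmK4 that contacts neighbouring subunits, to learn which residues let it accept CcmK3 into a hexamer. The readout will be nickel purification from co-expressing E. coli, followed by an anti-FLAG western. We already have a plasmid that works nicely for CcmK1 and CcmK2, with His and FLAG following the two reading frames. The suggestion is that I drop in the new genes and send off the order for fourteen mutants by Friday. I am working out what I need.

What I need most is a wild-type signal strong enough to lose by degrees, and the borrowed plasmid is unlikely to give it. Two C-terminal tags serve CcmK1 and CcmK2 well, but they understate mixing for my pair. A C-terminal tag on CcmK4 brings extra bands that suggest proteolysis, and the bait yield falls in the presence of CcmK3. Moving both tags to the N-termini is no sure fix, since matching ends can itself weaken detection. I should start from His at the N-terminus of CcmK4 and FLAG at the C-terminus of CcmK3.

Nobody has pinned down how large the matching-end effect is or why it happens, and the blots behind it mostly involve four-histidine tags. A short pilot is worth delaying the order for.

I will begin with single expressions of both proteins, each with a short tag at one end or the other, to spot degradation and insolubility. CcmK3 in the pellet will not disqualify it, because it can become soluble with CcmK4.

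Next come the four co-expressions covering every pairing of ends. I will use independent T7 promoters and terminators, 37°C, and 0.2 mM IPTG for three to four hours. Beside them I will grow cells making CcmK4 in both His and FLAG forms, so I can see what free mixing gives.

The construct with ample full-length bait and the brightest partner band becomes the template for all fourteen mutants. Wild type should still fall short of the control, because the eluate holds pure CcmK4 hexamers, and mixed ones usually contain one CcmK3, sometimes two.

For each mutant I will check the bait first. If it has vanished, I cannot score that residue as necessary for mixing. I will confirm shared hexamers in the parent by isolating and dissociating them in native mass spectrometry, and make no claim about assembled carboxysomes.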